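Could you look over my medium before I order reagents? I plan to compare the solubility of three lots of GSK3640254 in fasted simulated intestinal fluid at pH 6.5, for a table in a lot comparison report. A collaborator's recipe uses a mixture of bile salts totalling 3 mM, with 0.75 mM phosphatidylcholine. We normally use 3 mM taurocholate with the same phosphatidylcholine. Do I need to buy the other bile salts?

Your usual taurocholate is fine. The recipe does cause trouble with this drug when solubilities in standard FaSSIF and FeSSIF are turned into micelle partition coefficients for an absorption model. Those media lack oleic acid, which roughly halves fasted solubility, and the resulting coefficients overpredict fasted exposure and understate the food effect. That work calls for media containing oleic acid and cholesterol.

You are comparing lots, and your only change is which bile salts make up the same 3 mM. In fasted media at pH 6.5, that makes no significant difference to this drug's solubility, with or without phosphatidylcholine.

1. Make one batch of medium with 3 mM taurocholate and 0.75 mM phosphatidylcholine, adjusted to pH 6.5. Measure the phosphatidylcholine carefully, since including it raises solubility about threefold.
2. Add excess solid from each lot to replicate vials and mix for 24 hours at 37 °C.
3. Remove the undissolved solid, assay the liquid and compare the lots.

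Leave the extra bile salts off your order.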